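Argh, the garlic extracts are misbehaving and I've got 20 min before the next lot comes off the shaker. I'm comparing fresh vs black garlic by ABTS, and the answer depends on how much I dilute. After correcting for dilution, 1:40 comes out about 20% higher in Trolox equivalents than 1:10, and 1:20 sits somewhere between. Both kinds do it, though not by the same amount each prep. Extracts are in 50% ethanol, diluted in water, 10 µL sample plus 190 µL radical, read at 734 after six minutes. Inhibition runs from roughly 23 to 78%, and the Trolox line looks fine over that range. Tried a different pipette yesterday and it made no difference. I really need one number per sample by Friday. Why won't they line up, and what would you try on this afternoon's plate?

This is most likely normal ABTS behaviour. Trolox reacts almost instantly, while garlic's sulfur compounds, peptides and browning products are still reacting at six minutes. Stronger samples deplete the radical and give less response per unit of extract, so dilute ones score higher even with a perfect Trolox line.

This afternoon, run each extract at 1:10, 1:15, 1:20, 1:30 and 1:40 in triplicate, keeping the six minutes consistent across wells. Plot inhibition against log concentration and interpolate the amount giving 50%. Divide Trolox's 50% concentration by the garlic's, and you have one number per sample. Express it per gram of dry weight, since fresh and black garlic differ in moisture.

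Keep reading that plate to 30 minutes. If the garlic wells keep fading while Trolox holds steady, after correcting for the radical-only control, that supports slow kinetics.

Two smaller effects are worth removing at the same time. Black garlic's colour can mask some bleaching, so subtract sample blanks without radical. Your ethanol also varies with dilution, so bring all dilutions and standards to 5%.

Your existing three-dilution data may already be enough for Friday wherever they bracket 50%. If some samples fall short, use a level they all span, such as 40%. State the time and inhibition level, and check that the fresh versus black ranking holds across dilutions.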